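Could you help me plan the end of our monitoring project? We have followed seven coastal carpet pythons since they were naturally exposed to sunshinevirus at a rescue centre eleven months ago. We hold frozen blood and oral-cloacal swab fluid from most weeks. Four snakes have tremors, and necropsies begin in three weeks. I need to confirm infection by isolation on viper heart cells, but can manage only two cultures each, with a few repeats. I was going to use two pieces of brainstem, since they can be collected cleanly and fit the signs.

Give each snake's first culture to the swab with the highest qPCR load in its whole series. Shedding persists but rises and falls, and your archive lets you select a peak. Search the early months too, because loads generally decline after about seven months. Rank within each animal, as nobody has established a minimum load for success.

Brainstem could use up your budget without giving an isolate. It will probably show lesions, but these do not predict recovery so late in infection. The reason has not been tested.

The rest of the work runs as follows.

1. Keep swabbing weekly into buffered saline until necropsy. Freeze part of each sample and add it to the ranking.
2. Check the blood of any snake with only scattered weak swab positives. Established infection usually keeps both positive, though blood can trail by weeks. Persistently negative blood may mean that the swabs picked up a cage-mate's virus.
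3. Vortex the chosen fluid, clarify it and filter it at 0.45 µm. Together with antibacterial and antifungal agents in the medium, this addresses your concern about cleanliness.
4. Use the second culture for liver and kidney taken at necropsy, combined, homogenised and clarified. Either can yield virus, and pooling saves a culture.
5. Reserve brain and lung for the pathologist, and store surplus fluid and tissue frozen.
6. Passage about every seven days and look for syncytia. Confirm by qPCR on the supernatant, handling samples from uninfected snakes in parallel.
7. Spend your repeats on another high-load swab wherever both cultures fail. Do not call a snake uninfected because its tissues were negative.

The evidence behind this plan is small, and part of the advantage of swabs comes from having many dates to choose from. Record recovery by specimen and date. A swab isolate proves infectious shedding on that day, but does not demonstrate virus within a lesion.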